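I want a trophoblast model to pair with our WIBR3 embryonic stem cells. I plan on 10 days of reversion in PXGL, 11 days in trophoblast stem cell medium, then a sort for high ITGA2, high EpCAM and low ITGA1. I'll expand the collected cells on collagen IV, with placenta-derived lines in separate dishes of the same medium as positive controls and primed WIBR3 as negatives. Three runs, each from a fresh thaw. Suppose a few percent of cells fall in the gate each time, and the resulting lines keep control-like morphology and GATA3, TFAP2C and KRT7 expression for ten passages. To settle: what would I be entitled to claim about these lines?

The first question is whether the collected cells descend from WIBR3. Stray placenta-derived cells would thrive in this medium, pass the gate and match the controls, so the markers could not expose them. With roughly daily doubling, 11 days could amplify a small transfer about a thousandfold. However, the controls are in separate dishes, and transfer would have to recur at a similar effective level in three runs. Contamination of the frozen stock would require trophoblast cells to persist through both primed culture and PXGL. Neither is likely, whereas naive human cells readily produce trophoblast, making a reproducible few percent unsurprising. A short tandem repeat profile is sensible routine authentication, and should match WIBR3.

The second question is what the comparisons establish. Primed WIBR3 shares the genotype, but has experienced neither reversion nor trophoblast medium. It therefore shows that the phenotype was acquired, without showing that reversion was necessary. The placental lines share the medium, but a transient response to that medium is a poor explanation for sustained growth and matching morphology over ten passages. GATA3, TFAP2C and KRT7 also occur in amnion-like cells, although the naive route, surface selection and prolonged self-renewal together favour trophoblast. That overlap limits the strength of the wording without making amnion the likelier identity.

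The supportable claim is that this procedure reproducibly yields WIBR3-derived trophoblast stem-like lines, which resemble placental lines in morphology and the tested markers for at least ten passages. They are a reasonable isogenic partner for the parental cells. Calling them fully validated trophoblast stem cells would additionally require differentiation into syncytiotrophoblast and extravillous trophoblast, supported by features such as ELF5 promoter hypomethylation and C19MC expression. Complete equivalence to placental cells, including imprinting, is beyond what these measurements address.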